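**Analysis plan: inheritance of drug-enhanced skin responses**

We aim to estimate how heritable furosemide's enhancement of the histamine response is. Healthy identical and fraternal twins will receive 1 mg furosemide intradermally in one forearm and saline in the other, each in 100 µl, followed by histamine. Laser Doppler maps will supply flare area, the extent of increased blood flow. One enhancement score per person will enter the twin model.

An arm-to-arm score could reflect inherited responses to furosemide itself. In healthy human forearms, this dose about doubles saline's flare while causing neither itch nor swelling. Because findings vary among laboratories, we will first image both injections without histamine in a small group and subtract within each person. Closely matching responses will justify the simple score. Otherwise, we will try scoring each twin as the drug–saline difference with histamine minus that difference without it, recognising that overlapping areas need not add. Heritability will be fitted only after this check.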